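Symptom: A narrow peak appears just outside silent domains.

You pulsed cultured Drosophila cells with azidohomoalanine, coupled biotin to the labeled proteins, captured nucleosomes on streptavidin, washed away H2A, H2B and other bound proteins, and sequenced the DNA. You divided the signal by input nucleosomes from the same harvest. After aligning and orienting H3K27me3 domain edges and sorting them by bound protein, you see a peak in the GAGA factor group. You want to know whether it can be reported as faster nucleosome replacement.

Diagnosis: The straightforward reading applies. Peaks at domain edges can mislead when H3.3 abundance stands in for turnover. At dCTCF-bound edges in particular, low-salt H3.3 rises where incorporation of new histones falls. Your track, however, comes from an azidohomoalanine pulse, so it already records newly made H3 and H4 entering chromatin. No variant is serving as a proxy, and dividing by input nucleosomes has accounted for occupancy. A rise is also what is expected around GAGA factor.

Action: Finish with routine quality checks. Confirm that a culture given no label yields little captured DNA, that input coverage under the peak is sufficient for a stable ratio, and that a few extreme loci do not dominate the average. Then compare the peak with its flanks in each replicate.

If these checks pass, report that turnover at GAGA factor-bound edges is higher on average than in adjacent chromatin. You need no additional assay. Describe the other groups from their own labeling curves, and leave open whether replacement helps create the boundary.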